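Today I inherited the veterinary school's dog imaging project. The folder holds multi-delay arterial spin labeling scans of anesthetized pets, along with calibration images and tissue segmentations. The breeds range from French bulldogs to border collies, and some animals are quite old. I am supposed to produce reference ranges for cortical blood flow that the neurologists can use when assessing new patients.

A dog's thin cortex will share many voxels with cerebrospinal fluid (CSF), in amounts that vary with age and skull shape. Label survives for seconds in that fluid. If I model just gray and white matter, I will count it as cortical flow and build anatomy into my reference ranges.

So I need all three fractions on the perfusion grid. After fitting and subtracting the arterial contribution, I will estimate the pure signals m from the fractions p, delay by delay, using least squares on 5×5 blocks:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Only mGM goes into my Buxton fit.

Could mCSF give me an exchange range as a bonus? It cannot, because sulcal arteries will leak into it despite the subtraction. A quick rise and fall would give them away.

My working guess is that skipping CSF overstates cortex by a tenth, but that is borrowed from sparse human evidence. I will run the two-column version too and plot the gap against gray matter fraction, expecting it to nearly vanish above 90%.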